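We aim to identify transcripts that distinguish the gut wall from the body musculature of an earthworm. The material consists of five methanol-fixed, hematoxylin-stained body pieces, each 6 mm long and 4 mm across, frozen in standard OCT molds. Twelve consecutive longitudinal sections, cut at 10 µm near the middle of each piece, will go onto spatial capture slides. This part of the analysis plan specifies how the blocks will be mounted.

Blocks will be mounted as molded, aligned by their faces, and trimmed to the target depth. Hidden tilt matters when the rise along a specimen approaches its diameter, as happens with threadlike worms. Those benefit from being re-embedded on an OCT bed cut flat in the cryostat.

These pieces are 4 mm thick. Even a 2° slope produces a rise of only about 0.2 mm, leaving roughly 95% of their depth available for end-to-end sections. Twelve central sections fit comfortably, so conventional mounting is sufficient and avoids extra handling.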